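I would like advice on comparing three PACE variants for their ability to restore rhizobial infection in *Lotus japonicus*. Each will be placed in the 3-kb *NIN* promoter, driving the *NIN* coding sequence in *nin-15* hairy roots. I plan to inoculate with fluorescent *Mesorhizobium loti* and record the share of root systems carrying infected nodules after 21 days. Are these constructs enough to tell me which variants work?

Yes, they are. Extra care over construct design is needed when nodule formation depends on a cloned piece of the distant cytokinin-element (CE) enhancer, as it does in *nin-2*. There, a short piece can make PACE look necessary for nodules that a longer piece supports without it. Your host is *nin-15*, which makes nodules on its own and is defective in infection. It needs no CE fusion, so you have no enhancer length to choose.

Transform the three variants alongside the intact 3-kb promoter and a minimal-promoter control, each driving *NIN*. At 21 days, count total and fluorescent nodules separately. Section some of each kind to confirm that bacteria are inside the fluorescent nodules and absent from the others.

The intact promoter should restore infection in nearly all root systems. Because the allele is leaky, expect infected nodules on roughly one in six minimal-promoter root systems, and do not treat an occasional infected nodule as rescue. Go ahead with your constructs and judge each variant against those two controls.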